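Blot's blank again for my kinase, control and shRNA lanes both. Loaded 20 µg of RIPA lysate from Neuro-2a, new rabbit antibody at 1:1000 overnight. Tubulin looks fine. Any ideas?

My best bet is the new antibody, since tubulin suggests loading and transfer are broadly fine. Run a positive control, ideally cells overexpressing the kinase, beside 50 µg of your lysate. Try 1:250 overnight in 5% BSA/TBST with sensitive ECL.

- If everything stays blank, suspect the primary or secondary. Check mouse reactivity, since Neuro-2a is a mouse line, and test your anti-rabbit secondary with a trusted rabbit primary, especially if your tubulin antibody is mouse. If the secondary works, switch to a knockout-validated primary.
- If only the positive control appears, Neuro-2a may express too little. A control Ct above about 30 would support that, as would untreated Neuro-2a sitting below roughly 1 TPM across several public RNA-seq datasets. Immunoprecipitate first if it's just scarce, but change lines if it's essentially absent.
- If the kinase exceeds about 150 kDa, try overnight wet transfer.

Meanwhile, qPCR can confirm your knockdown, provided the raw control Cts show clear expression.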